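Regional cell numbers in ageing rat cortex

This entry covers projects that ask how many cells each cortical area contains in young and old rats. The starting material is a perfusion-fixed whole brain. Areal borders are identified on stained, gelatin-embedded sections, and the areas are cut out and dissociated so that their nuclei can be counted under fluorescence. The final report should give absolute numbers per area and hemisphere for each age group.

1. Reserve one hemisphere of every rat unsectioned. Sectioning and microdissection can leave summed counts about 25-30% low, even without washes or visible loss. Adding up the areas gives no warning of this.

2. Define the outer cortical boundaries and the treatment of white matter identically for both sides. Otherwise, anatomical differences will be mistaken for loss.

3. Dissect the reserved cortex whole, homogenize it and count its nuclei. This provides a reference that has escaped the repeated cutting and transfers. Calculating blade damage is no substitute, because it accounts for only a few percent.

4. Section and stain the other side, then pool the pieces by area. Homogenize each pool in a known volume, such as 500 μl containing DAPI for a small area. Sample straight from the homogenizer to avoid another transfer.

5. Calculate F = intact total / sum of area counts for each rat. This measures the shortfall over the entire workflow, which agreement between aliquots cannot do.

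6. Multiply each area count by that rat's F before calculating group means, because recovery can differ between preparations.

7. Check that the factors are similar across rats, and compare intact totals with independent counts using the same boundaries. Do not cite agreement between corrected sums and intact totals, since the formula forces it.

8. Report raw counts, factors and corrected counts so that readers can see the adjustment. State that it assumes symmetric hemispheres and equal proportional loss across areas and cell types. It neither changes regional percentages nor repairs selective loss.

9. If an older series lacks intact controls, calibrate its protocol on a few new rats. The fallback of about 1.4, with a range of at least 1.25-1.6, rests on limited evidence for finely divided 200 μm mouse sections. Larger brains, other thicknesses and coarser dissections need fresh measurement. Never apply it to whole-tissue homogenates or stereological counts.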